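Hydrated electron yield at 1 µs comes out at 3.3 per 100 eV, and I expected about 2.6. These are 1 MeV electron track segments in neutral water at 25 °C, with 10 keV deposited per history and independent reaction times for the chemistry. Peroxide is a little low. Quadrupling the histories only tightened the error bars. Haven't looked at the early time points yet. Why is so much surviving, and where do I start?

Most likely your species start too far apart, so too few recombine within spurs. That would explain the low peroxide too.

Start with the electron yield at 1 ps, which should be roughly 4.1 to 4.5 per 100 eV. If it's above 5, check the ionization and dissociation branching and the energy normalization.

If it starts right but decays too slowly, check the initial displacements. Try an electron RMS radius near 7 to 8 nm, with hydroxyl radicals within about 1 nm of their origin. If your distances come from amorphous ice elastic cross sections, which may scatter too weakly, try liquid-derived values with matching angular distributions. Evidence is mixed, so check both against that radius and photoinjection distances.

Should those look fine, tally reactions by channel. Hydroxyl radicals and hydronium should be the main electron sinks, so look for a missing channel, a wrong reaction radius or a short pair-search cutoff. Failing that, test an isolated pair against its analytic reaction probability.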